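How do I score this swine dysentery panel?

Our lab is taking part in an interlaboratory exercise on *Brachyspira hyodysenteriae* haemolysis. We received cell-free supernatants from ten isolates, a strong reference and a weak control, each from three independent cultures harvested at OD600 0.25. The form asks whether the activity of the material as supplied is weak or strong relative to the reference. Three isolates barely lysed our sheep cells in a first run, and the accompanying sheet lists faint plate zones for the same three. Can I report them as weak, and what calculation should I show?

Most people would normalise the absorbances, compare them with the matched reference and report the clearly lower samples as weak. For your panel, that is the right approach.

It becomes unreliable when one harvest is used to describe what an isolate is capable of. Some strains are weak on agar and at OD600 0.25 but as active as the reference by about 0.55, so classifying the isolate itself calls for a denser harvest too. Your form asks about the material as supplied. Those tubes contain no growing cells, and whatever the original cultures might have done later has no bearing on their contents.

You can go ahead as follows.

1. Test all the supernatants on the same preparation of washed sheep erythrocytes, following the organiser's incubation conditions. Include sterile broth and detergent controls.

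2. Read the absorbances and work out 100 × (sample − broth)/(detergent − broth) for each well. This is the percentage lysis to show on the form.

3. Check that the weak control and strong reference separate clearly. If lysis saturates, dilute the supernatants and compare samples and reference at the same dilution.

4. Average any repeat wells from the same tube. Your replicates are the three independent cultures, since extra wells only measure variation within the assay.

5. Compare each set of three with the reference, correcting for the ten comparisons. Look at the size of each difference against the spread of the controls as well.

6. Report the samples that fall clearly below the reference as weak, giving their mean lysis and its spread.

If your three low samples pass those checks, write "weak activity in the supplied supernatant, harvested at OD600 0.25" and submit the form. You have no need to request live cultures or further harvests. That wording fully answers the question asked, and makes no claim about whether the source isolates cause disease.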